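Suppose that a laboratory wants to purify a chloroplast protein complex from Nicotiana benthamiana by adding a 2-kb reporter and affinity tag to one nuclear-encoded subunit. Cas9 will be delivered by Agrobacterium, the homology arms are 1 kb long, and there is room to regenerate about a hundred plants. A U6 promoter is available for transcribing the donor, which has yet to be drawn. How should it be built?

Begin with the choice that is easiest to make unawares: an accessory part must be given a position and a direction. Where its mode of action is unsettled, convention is a poor guide to either, and trying just one arrangement can hide the whole benefit.

Habit would put U6 before the left arm, as though the aim were to express the insert. If that gave no gain, the laboratory might decide that polymerase III stops too early, and abandon it. But the intention is to open the donor duplex, which may not need a complete transcript.

U6 can be ineffective at the left end while improving knock-in about fourfold from the right end, reading back toward a 2-kb insert. This is known from one locus and remains unexplained. Therefore build three matched donors: no promoter, U6 forward outside the left arm, and U6 reversed outside the right. Flank each whole module with guide sites, and use an intron-containing, in-frame reporter. Infiltrate leaves in at least three independent experiments, express two-day activity relative to the promoterless donor, and regenerate from the best. If screening is impossible, choose the right-end reverse design, since a hundred plants made with a promoterless donor may include no knock-in.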